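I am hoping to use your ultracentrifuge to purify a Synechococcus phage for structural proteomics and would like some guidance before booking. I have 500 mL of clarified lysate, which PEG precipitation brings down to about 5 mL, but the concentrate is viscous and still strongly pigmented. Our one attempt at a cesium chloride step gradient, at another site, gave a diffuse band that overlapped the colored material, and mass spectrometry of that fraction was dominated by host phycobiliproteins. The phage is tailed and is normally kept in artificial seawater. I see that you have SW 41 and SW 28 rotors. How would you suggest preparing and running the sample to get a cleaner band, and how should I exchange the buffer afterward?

I'd digest the likely DNA viscosity first, then run two SW 41 gradients.

1. Add DNase I and RNase A (10 µg/mL each, one hour, room temperature), then clarify at 10,000 × g.
2. Extract residual PEG and pigmented membranes with chloroform, testing survival on an aliquot first.
3. Divide between two 1.3/1.4/1.5/1.6 g/mL CsCl step gradients in seawater. Spin at 25,000 rpm for three hours at 15 °C.
4. Collect by side puncture near 1.45 to 1.5 g/mL, below the pigment.
5. Reband in 1.5 g/mL CsCl at 30,000 rpm for 24 hours, checking rotor derating limits.
6. Dialyze (100 kDa) against buffered 2 M NaCl with 10 mM magnesium, then 1 M, then seawater, avoiding osmotic shock.

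Titer throughout. If CsCl damages particles, use 10 to 40% sucrose.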